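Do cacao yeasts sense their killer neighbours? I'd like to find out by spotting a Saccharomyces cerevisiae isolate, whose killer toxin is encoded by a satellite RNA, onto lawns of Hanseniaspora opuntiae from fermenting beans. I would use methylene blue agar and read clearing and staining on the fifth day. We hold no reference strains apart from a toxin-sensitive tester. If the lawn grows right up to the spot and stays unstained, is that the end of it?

Keep the plates going. Your reading covers growth inhibition and death, and a yeast can react without either. Kodamaea ohmeri LESF 1474 does so around the Klus-producing S. cerevisiae DSM-70459 on methylene blue YPD at pH 4.6 and room temperature. It forms a late white halo enriched in elongated cells, with no detectable killing. Whether Hanseniaspora does anything similar is an open question, but if it does, stopping at day five would hide it.

Lacking that pair to time things, inspect every two days for two weeks and note white rings in their own column.

If you get one, compare the elongated fraction in ring and faraway lawn on several plates, since thick growth could also look white. Compare survival by spreading 100 µL of each at 1,000 cells/mL on YPD and counting three days later. Then test a cured producer alongside the original. Try YPD with 5.0 µM cycloheximide first, as it cures the Klus strain, and confirm that both the RNA and killing of your tester are gone. Credit the satellite only if the ring goes too.

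If nothing shows, write "no killing or halo by day 14; cell shape not assessed."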